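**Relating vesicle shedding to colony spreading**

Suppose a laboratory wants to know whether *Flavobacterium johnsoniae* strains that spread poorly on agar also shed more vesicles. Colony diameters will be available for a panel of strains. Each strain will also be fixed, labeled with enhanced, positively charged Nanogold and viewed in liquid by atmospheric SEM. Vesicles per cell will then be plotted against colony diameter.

The plot means something only if the stain reveals vesicles. Enhanced gold outlines cells well, yet released vesicles remain indistinct even where they are plentiful. A flat trend could therefore conceal a real relationship.

Vesicles become countable when gold is followed by modified NCMIR staining. After a wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, apply every treatment below in order. Use a fume hood, at room temperature unless shown, with double-distilled water rinses in between.

| Treatment | Duration |
|---|---|
| 2% osmium tetroxide and 1.5% potassium ferricyanide in wash buffer | 20 minutes |
| Filtered 1% thiocarbohydrazide | 20 minutes |
| 2% aqueous osmium tetroxide | 30 minutes |
| 2% uranyl acetate | Overnight, 4 °C |
| 0.4% lead citrate | 2 minutes |

Image in glucose solution. Before accepting low values, examine a heavy shedder with and without counterstain, and check a stained medium blank for precipitates. Counts cover only vesicles remaining near the window.

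The fraction that gold alone misses has not been established, so no correction factor is available. Build the plot entirely from counterstained samples.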